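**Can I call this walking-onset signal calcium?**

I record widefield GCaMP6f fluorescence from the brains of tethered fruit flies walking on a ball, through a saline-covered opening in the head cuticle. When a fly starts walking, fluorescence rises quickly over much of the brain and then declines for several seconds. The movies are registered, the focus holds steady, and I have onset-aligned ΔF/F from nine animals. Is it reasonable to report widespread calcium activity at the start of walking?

**Best answer:** Yes. That time course deserves suspicion in mice imaged through cleared skull, where changing light absorption by blood can make even calcium-insensitive GFP brighten and then dim at running onset. There you need matched GFP animals, because 405 nm correction may leave the artifact behind. Your animals are flies, however, and have no vessels full of red blood cells over the brain, so that cause is absent. Keep computing (F − F0)/F0 against a resting baseline, average within each fly and then across flies, and report the calcium response as planned.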